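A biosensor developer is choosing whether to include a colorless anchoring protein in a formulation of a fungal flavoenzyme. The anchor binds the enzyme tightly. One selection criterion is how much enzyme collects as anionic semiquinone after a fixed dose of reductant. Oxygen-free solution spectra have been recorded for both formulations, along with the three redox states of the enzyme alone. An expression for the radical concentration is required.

The standard treatment fits both formulations with free-enzyme spectra, which leaves no term for an optical change on anchoring. To see the consequence, let S be the radical concentration, f its bound fraction, l the path length and Δε the free semiquinone-minus-oxidized coefficient. Let binding shift the radical's coefficient by δ. With other species accounted for, Beer's law gives

ΔA = lS(Δε + fδ), so S(apparent) = S(1 + fδ/Δε).

If δ is negative, the apparent concentration can fall while S rises. Separating the two unknowns takes two measurements.

First, hold S fixed. Preform the semiquinone anaerobically and add anchor at the formulation concentration, without more reductant. Then fδ = (mixed absorbance − dilution-corrected summed absorbance)/(lS), provided electron paramagnetic resonance (EPR) confirms that no radical disappears.

Second, obtain S independently. Under matched, nonsaturating EPR conditions, double integrals I scale with spins, so

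S = standard concentration × [I(sample) − I(resting)]/I(standard).

Apply this to frozen endpoints of both formulations and choose on those values. A negative δ has only narrow precedent. If mixing leaves every relevant redox state's spectrum unchanged, the standard treatment stands.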